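When injury erases the signal by which cells are scored, the worst injured go unrecorded.

After heavy delivery of a fluorescent reporter gene, some of the brightest sensory neurons lose the Nissl stain used to identify them, possibly because protein synthesis is disrupted. Counting stained neurons then understates both delivery and toxicity.

In fly larval tissue, prolonged induction of cell death leaves a stress reporter glowing mainly in survivors. Dying cells also respond, as shorter induction reveals, but advanced death probably depletes their reporter.

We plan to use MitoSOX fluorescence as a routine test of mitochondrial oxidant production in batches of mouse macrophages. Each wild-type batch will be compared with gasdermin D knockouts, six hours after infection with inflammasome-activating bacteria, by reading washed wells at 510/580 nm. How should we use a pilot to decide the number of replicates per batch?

The replicate calculation needs an effect size, and this one comes from groups that survive unequally. Wherever strong responders drop out, their group's response looks too small. The wild-type macrophages are our unstained neurons: they rupture by pyroptosis and stop contributing, while knockouts remain. The pilot could show almost no gap, prompting enormous replication or the rejection of good batches.

Unlike the neurons, these cells cannot be found on a second pass, and shortening the schedule, as in flies, may miss the response. Instead, pilot both genotypes with and without 5 mM glycine, present from an hour before infection through reading. It prevents rupture while sparing gasdermin pore activity, so hidden wild-type signal can appear. Verify that it equalizes lactate dehydrogenase release, the measure of lysis. Normalize to matching uninfected wells, then calculate replicates from the protected genotype difference and its variation between independent experiments.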